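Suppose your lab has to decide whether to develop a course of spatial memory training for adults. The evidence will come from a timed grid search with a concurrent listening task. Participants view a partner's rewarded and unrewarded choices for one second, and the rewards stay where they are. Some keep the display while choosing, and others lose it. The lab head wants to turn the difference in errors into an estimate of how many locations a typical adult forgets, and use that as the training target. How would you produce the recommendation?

Before you set a target, find out who is making the errors. Take the display away and around one adult in seven will routinely repeat the partner's entire set of choices, including those that earned nothing. Leave it there and few will. Those people contribute much of the increase in mistakes. Average them with everybody else and you get an apparently typical adult who forgets some locations. But to make an exact copy, you have to remember every location. You could end up training the very thing they already do perfectly.

So build the experiment to show them. Give both groups the same instructions and timing, and make each number of rewarded choices, from none through all, equally frequent. Record two things, the rewarded squares people pass over and the unrewarded squares they repeat. It is the second that hiding pushes up.

Now go person by person. Set aside trials in which every demonstrated choice paid. On the rest, did this person reproduce the complete demonstration at least half the time? If so, count a habitual copier. We know this brings the subgroup to light, although we have no comparison with other schedules or cutoffs. Then compare the fraction of copiers in your two groups.

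You will be tempted to remove them and base the target on whoever is left. Don't. Perhaps they think they are taking a recall test. Perhaps remembering which places paid, on top of the places themselves, is too much, in which case you would be throwing away part of the memory cost. Your count cannot settle that.

If copiers are scarce in both groups, present the average for each error type, remembering that a poor attempt at copying can slip through and resemble forgetting. If they are common in either, present the total and the copiers' own figures. In both cases, advise the lab head against setting a forgotten-locations target from the average gap.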